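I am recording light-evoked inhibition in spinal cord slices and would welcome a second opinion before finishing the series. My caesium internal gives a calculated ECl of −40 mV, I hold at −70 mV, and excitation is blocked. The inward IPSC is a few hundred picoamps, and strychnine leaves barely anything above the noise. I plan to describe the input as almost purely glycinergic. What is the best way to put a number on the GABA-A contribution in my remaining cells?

First find out whether that remainder stays small at other voltages. Despite dialysis, inhibitory currents can reverse as far as about 30 mV below calculated ECl, with GABA-A and glycine 10–15 mV apart in one neuron. Your GABA reversal could therefore be almost exactly where you hold. Glycine would still produce an inward current while open GABA channels produced next to none. Reports on this separation conflict, so test it in your own slices.

The essential change is to obtain a current-voltage curve for both components in each cell.

Include QX-314 in your internal. Visit commands from −105 to +15 mV, spaced by 10 mV, in random order. Hold each for 800 ms and deliver the light 600 ms in. Allow 10 seconds between trials and run the set four times. Do this in control, in strychnine, and in strychnine plus gabazine, which should leave no response.

For each sweep, fit a cubic to the baseline on either side of the response, leaving out roughly 100 ms, and subtract it to remove voltage-gated current. Take the mean from 4 to 20 ms after light onset. Plot it against the true voltage, which is the command minus the junction potential minus the product of total current and uncompensated series resistance.

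Fit splines, because the curves may bend. What survives strychnine is GABA, and subtracting that curve from control at equal corrected voltages yields glycine. Read each reversal at zero current and each conductance from the slope at −60 mV. Your number is g_GABA/(g_GABA + g_gly). Quote it with the flash length and window, and remember that distant synapses may be undercounted.

Currents at +10 to +40 mV provide a cross-check, or an approximate fallback in short-lived cells. If the reversals match, simple current ratios will do. Until then, label your existing values as current fractions at −70 mV.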